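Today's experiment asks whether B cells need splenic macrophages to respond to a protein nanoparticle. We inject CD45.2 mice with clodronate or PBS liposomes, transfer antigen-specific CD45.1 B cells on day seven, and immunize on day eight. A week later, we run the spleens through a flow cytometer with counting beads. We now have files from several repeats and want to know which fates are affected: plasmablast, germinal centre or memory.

Begin with the size of the whole B cell population. Clodronate can cut it drastically, and our eight-day pause does not guarantee recovery. Write this down: fold change in subset count equals fold change in total B cells times fold change in subset frequency. Imagine the pool falls fivefold and takes the responders with it. An unaffected fate looks fivefold down, and a twofold defect looks tenfold. You would announce that priming had failed across the board.

So first, use the beads to obtain lymphocytes and B cells per spleen, and present any loss as a finding in its own right. Draw the B cell gate generously enough to catch CD138-positive plasmablasts, which turn down CD19.

Second, and this matters most, if the pool is smaller, take each mouse's donor subset events, divide by its total B cell events, and multiply by 100. That becomes your main comparison. Where donors make up much of the pool, divide by host B cells.

Third, ask whether donors really follow the pool. Ours arrived after the drug, the method rests on little evidence, and other groups' experience is mixed. Check with unimmunized recipients of each liposome preparation. If their donor frequencies agree, carry on. If their donor counts agree although host cells fell, normalizing would flatter the treated mice, so use counts. If neither agrees, divide responding counts by that treatment's mean unimmunized donor count.

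Fourth, calculate each fate as a percentage of all donor cells. Uniform loss leaves those proportions alone.

Fifth, compare the logarithms of the normalized values, blocking on experiment, and show individual mice next to pool size and donor composition.

A fate that merely keeps pace with the pool gives no evidence of a specific macrophage requirement. One that falls after normalization and among donors supports a selective effect. Serum antibody can back up plasmablast loss, but it reflects pool size too.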